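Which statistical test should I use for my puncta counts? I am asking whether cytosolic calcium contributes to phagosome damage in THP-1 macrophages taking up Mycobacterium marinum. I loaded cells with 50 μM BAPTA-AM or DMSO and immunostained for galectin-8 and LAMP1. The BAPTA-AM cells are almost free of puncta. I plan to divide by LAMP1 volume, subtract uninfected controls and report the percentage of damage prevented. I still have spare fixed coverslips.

Best answer: Before choosing a test, stain those spares for galectin-3 alongside your two markers. In these macrophages, BAPTA-AM can almost abolish galectin-8 recruitment to phagosomes that are still damaged, apparently by capturing locally leaking Ca²⁺, although the mechanism is unsettled. Your calculation would call that protection. Bright DMSO controls only show that the marker works without chelator.

Galectin-3 keeps being recruited, so make it your damage endpoint. Check that its DMSO response is clear and unsaturated. Segment it on its own, since galectin-8 masks would exclude the very phagosomes you need.

Let D be galectin-3-positive compartments per cell, or their fraction of all compartments if numbers differ. Calculate ΔD = mean D(infected) − mean D(uninfected) for each treatment, then run a paired comparison across independent experiments. Separately report how many of those compartments carry galectin-8. Next time, include 50 μM EGTA-AM, which binds more slowly and should spare recruitment.

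Higher galectin-3 could mean more injury or poorer repair. Unchanged galectin-3 leaves small lesions unresolved. Use preloaded dextran release to examine those, or to confirm protection if both galectins decline.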